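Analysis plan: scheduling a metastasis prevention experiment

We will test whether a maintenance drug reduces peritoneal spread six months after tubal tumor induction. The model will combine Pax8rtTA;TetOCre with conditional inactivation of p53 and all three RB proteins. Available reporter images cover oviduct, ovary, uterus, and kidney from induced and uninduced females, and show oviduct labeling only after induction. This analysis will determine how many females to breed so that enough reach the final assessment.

Breeding numbers will be fixed only after we establish that this genotype can live to the assessment. The existing images cannot show that, because they omit the thymus. There the driver acts without doxycycline, and RB family loss can produce lethal enlargement in around two months, before widespread metastasis.

First, we will obtain thymus, oviduct, and ovary from six never-treated reporter females and six age-matched females given doxycycline at 2 mg/mL in water for two weeks. Thymic recombination will be calculated on sections as reporter-positive, keratin-positive cells over all keratin-positive cells, which avoids dilution by thymocytes.

Second, thymic labeling will trigger a pilot of the full genotype, both induced and uninduced, regardless of thymus size in the reporters. We will record breathing, apply humane endpoints, and compare thymic mass and histology with Cre-negative littermates for up to six months. Published evidence is limited, so our own colony will decide the matter.

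If overgrowth appears, we will size the experiment around a separately validated Ovgp1-based driver or fat pad grafts of organoids recombined in culture. Extra breeding would not rescue an endpoint that almost no animals reach.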